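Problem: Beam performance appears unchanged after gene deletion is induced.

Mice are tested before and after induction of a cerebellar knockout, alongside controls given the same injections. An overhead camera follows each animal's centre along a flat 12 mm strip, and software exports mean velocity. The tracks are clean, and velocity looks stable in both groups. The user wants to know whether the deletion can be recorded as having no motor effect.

Possible cause: Centre tracking cannot distinguish a walking mouse from one pulling itself along at a similar pace. The strip may also be too easy.

Remedy: Mount a camera that shows the belly and hindlimbs. Pilot several widths, down to about 6 mm, because differences may be confined to intermediate widths or the narrowest. After two training days, record three trials per width, widest first.

Have a blinded scorer assign every trial to walk (paws on top, belly raised), crawl (belly dragged or sides gripped) or fail (fall, jump or rescue). Compute walks over total attempts for each animal. Compare the numbers of mice that mostly walk with Fisher's exact test, dividing 0.05 by the number of widths. Then examine times and slips by style, and check weight and wire hanging as other explanations.

Limits: Laboratories differ on whether crawling lines keep pace, so time both styles on one strip yourself. Record no detected impairment only if style, failures, slips and times all match on challenging widths.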